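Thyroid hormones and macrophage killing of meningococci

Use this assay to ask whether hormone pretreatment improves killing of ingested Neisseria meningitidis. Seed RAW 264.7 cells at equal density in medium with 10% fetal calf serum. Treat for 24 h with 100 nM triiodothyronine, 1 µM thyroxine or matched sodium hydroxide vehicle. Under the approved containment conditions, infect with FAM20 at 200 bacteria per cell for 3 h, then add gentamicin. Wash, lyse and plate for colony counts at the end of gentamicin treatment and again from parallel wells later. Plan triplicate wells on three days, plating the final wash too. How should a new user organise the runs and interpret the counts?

Gentamicin kills extracellular bacteria but enters macrophages slowly, so the first count estimates the viable bacteria inside, and the later count shows how that population fares. Hormones could change uptake or macrophage number, which would shift the raw counts without any change in killing. The two time points deal with this, because each treatment is compared with its own starting load. The final wash should yield few or no colonies, confirming that extracellular survivors contribute little.

Run all three treatments together each day from one inoculum, keeping gentamicin exposure, washing and lysis identical. Check that the monolayers remain comparably intact, and plate dilutions promptly. Average the triplicate wells, then divide the late count by the early count for each treatment. Compare log survival ratios with vehicle, paired by day, treating the three days as the independent replicates.

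A consistently lower surviving fraction with hormone indicates improved net intracellular killing over that interval. Counts that differ at both times but give the same ratio indicate a different starting load with similar subsequent killing.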